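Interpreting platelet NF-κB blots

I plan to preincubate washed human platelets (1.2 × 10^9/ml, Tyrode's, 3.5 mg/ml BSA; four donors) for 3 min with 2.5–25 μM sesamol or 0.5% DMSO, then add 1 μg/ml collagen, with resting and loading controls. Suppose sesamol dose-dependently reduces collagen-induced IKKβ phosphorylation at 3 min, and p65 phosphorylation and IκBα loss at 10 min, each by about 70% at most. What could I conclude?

If these blots misled you despite good controls, the likeliest hidden step would be the preincubation. Sesamol might permeabilise the platelets, leaving them unable to respond to collagen, while a cytoskeletal loading control still looked normal. To account for a 70% reduction, though, it would have to disable most of the platelets within minutes. Sesamol is a small, fairly water-soluble phenol with no detergent-like structure, and simple phenols generally disrupt membranes at millimolar concentrations. Your top dose is 25 μM, shared among a dense platelet suspension and roughly 50 μM albumin. The pattern also argues against damage, because leaky platelets should lose soluble IκBα from the pellet, whereas yours would retain more of it. An LDH release measurement could document integrity, but I would not expect it to change the reading.

The other thing your controls cannot show is where sesamol acts. The response to 1 μg/ml collagen depends heavily on amplification by thromboxane and released ADP. Interfering with that feedback, dampening early GPVI signalling or raising cyclic nucleotides could each lower all three readouts together. This is quite plausible, and it limits the mechanism you can claim without undermining the observation. Reduced phosphorylation of IKKβ itself is entirely compatible with an upstream target.

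You could conclude that sesamol dose-dependently, though incompletely over this range, inhibits collagen-induced IKKβ–IκBα–p65 signalling in washed human platelets. The earlier reduction in IKKβ phosphorylation and the later effects on p65 and IκBα make a coherent case, and cell damage is an unlikely explanation. Because platelets have no nucleus, this concerns non-transcriptional signalling. You could not yet say that sesamol inhibits IKKβ directly, or that this pathway mediates any effect on aggregation, which would need kinase assays and functional experiments respectively.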